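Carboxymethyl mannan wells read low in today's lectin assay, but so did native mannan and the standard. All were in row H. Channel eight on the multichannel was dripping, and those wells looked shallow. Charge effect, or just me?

Almost certainly the pipette. Native mannan and the standard dropped too, so charge doesn't explain it, and a dripping eighth channel fits shallow wells in row H. Treat that row as invalid and rerun it, since you can't reliably correct for short volumes across several steps. If your only standard was there, the other rows can't be quantified either.

The usual cause is a poorly seated tip, followed by a worn O-ring or piston seal. Fit fresh tips, prewet them, draw up water and hold the pipette upright for 20 seconds. If channel eight still drips, check its cone and seal or send it for service. You can confirm the repair by weighing a few dispenses, with 100 µL of water giving about 100 mg.

For the repeat, use a pipette that passes, and spread triplicates of each sample and the standard across different rows. Glance at the liquid levels in the tips before each dispense. If row H is still low with correct volumes, check the washer and seal the plate well against edge evaporation.

If carboxymethyl mannan alone reads low on that plate, the difference is worth pursuing, though blocked hydroxyls or poorer coating could explain it as easily as charge.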